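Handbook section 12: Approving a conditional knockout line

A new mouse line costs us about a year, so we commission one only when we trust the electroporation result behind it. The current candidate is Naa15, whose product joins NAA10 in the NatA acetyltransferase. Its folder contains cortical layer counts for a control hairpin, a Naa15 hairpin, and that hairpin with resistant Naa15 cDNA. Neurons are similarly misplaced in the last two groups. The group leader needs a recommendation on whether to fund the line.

Do not reject the line on these counts. Added NAA15 must assemble with NAA10 to restore NatA, and an intact Naa10 gene does not guarantee enough free protein. An off-target hairpin and an unassembled rescue protein would produce the same folder. Complete the following work first.

1. Measure soluble and total NAA15 in cells transfected with or without NAA10. A gain in soluble protein suggests that the original add-back lacked a partner.
2. Put both cDNAs under matching promoters, because assembly requires expression in the same cells at the same time.
3. **Repeat the electroporation with a group receiving the hairpin, resistant NAA15, and NAA10 together.** This group carries the funding decision. Retain the three original groups and add hairpin plus NAA10, which shows whether the partner alone explains any recovery.
4. Express NAA10 and the combination without knockdown, since overexpression could shift neurons independently.
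5. Vary the NAA15 dose in small increments with NAA10 present, and settle on the smallest fully effective amount. Underdosing could sink a good candidate.
6. Collect brains roughly four days later, before a transient delay can disappear. Compare each add-back with knockdown to show improvement and with control to show completeness.
7. Silence Naa10 separately. A matching defect independently points to NatA.
8. If the proposal concerns catalysis, substitute inactive NAA10. If it concerns patient alleles, test them after wild type succeeds, with NAA10 and at matched protein levels. Assay their solubility and activity too, because co-expression can hide a fragile protein.

Recommend funding if the combination restores positioning and partner knockdown reproduces the defect. If nothing rescues, record specificity as unresolved and defer. Experience with paired rescue in cortex is limited, so let steps 1 and 3 establish whether NatA needs it.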